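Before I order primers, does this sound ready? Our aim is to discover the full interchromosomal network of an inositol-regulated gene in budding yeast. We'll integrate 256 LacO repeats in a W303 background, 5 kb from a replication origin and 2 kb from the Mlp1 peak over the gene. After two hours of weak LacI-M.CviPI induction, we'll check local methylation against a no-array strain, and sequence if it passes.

One part of the design gives me pause: you want a wide survey from an instrument stationed almost at a point of attachment. Where a signal builds up through successive collisions, its breadth depends on how far the instrument can wander. Close to the attachment, it probably can't wander much, although it still meets whatever is right next to it.

For you, that means an array held 2 kb from a nuclear pore site. It should methylate its own surroundings well and pass your quality check, because local contacts are insensitive to this spacing. You could then get only a handful of partners on other chromosomes, and describe a small, exclusive network when you had sampled just its closest members.

Please change the integration site before ordering. In this system, arrays less than about 3 kb from an Mlp1 site lose most of the long-distance contacts detectable from 6–9 kb, sometimes more than nine in ten. Design the primers for a position 7–9 kb from the gene's peak, and make sure that no second peak is nearer. That window is a practical recommendation, as the exact optimum isn't known. Your induction and control can stay as they are. The 2 kb construct is worth making as an extra if you also want to single out the closest partners, but build the network from the offset strain, and state its distance from the peak with the contact count.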